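At first glance I'd blame the guide RNA when a light-controlled RNA editor works in darkness. But light only controls delivery of the editing enzyme, which is abundant and active enough to edit unguided. Redesigning guides can leave most of that background untouched.

I've also been reading about K78I, a supposedly dead version of the kinase LKB1. It restores gene expression in knockout tumour cells, probably because a little activity is enough, making catalysis look dispensable. For the editor, and probably for the kinase, "off" really means "less", and the system makes much of what's left.

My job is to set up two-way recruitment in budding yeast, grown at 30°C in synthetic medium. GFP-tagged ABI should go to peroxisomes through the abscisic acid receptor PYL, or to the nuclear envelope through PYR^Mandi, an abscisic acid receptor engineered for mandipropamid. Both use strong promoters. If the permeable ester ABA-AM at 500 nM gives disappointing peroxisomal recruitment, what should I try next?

My instinct is tenfold more ligand, but that relies on a redesigned protein staying silent under heavier stimulation, just when any remnant would show. PYR^Mandi is my K78I, and it's plentiful, like the editor. I could gain peroxisomal signal while unknowingly sending ABI to the envelope.

In mammalian cells, 5 µM ABA-AM weakly activates PYR^Mandi even alongside PYL, probably through retained affinity. The leak falls below 10% near 200 nM, and mandipropamid doesn't detectably activate PYL. Yeast uptake may differ, so this is only a suspicion here. I'll run 200 nM to 5 µM, scoring both locations, and include a strain with PYR^Mandi but no PYL. I'll raise the dose only as far as envelope recruitment stays negligible.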